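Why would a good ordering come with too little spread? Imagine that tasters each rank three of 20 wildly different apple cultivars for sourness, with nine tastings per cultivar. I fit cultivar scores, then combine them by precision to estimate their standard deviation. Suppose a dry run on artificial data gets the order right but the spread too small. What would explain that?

Underestimation is established in simulated variety rankings with limited replication and a genetic standard deviation around twice the residual one or more. The cause is unsettled. Habitual winners and losers get huge variances and little weight, which probably narrows the spread, but ranks may also erase large gaps beforehand. Replication helps regardless.

For tasting, start from 30 replicates per cultivar below that ratio, and more, potentially beyond 100, above it. Repeat your dry run at least 30 times at each of several spreads. If no affordable panel recovers them, measure sourness directly.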